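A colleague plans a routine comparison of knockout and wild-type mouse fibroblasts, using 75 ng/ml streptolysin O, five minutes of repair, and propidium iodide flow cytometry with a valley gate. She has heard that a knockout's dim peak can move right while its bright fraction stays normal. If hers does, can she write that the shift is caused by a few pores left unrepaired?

She can offer that only as a possibility. Shifted cells do admit dye while passing the valley gate, and incomplete resealing is the likeliest reading, but cells that acquire extra pores and repair normally could look the same as cells with leftover ones.

She should add a dose series, since one mild dose can conceal a difference, and compare wounding in nonsaturating, calcium-free samples. Given the mixed findings among labs, she should also score at the no-toxin population's upper edge, trying that gate first if the valley misses shifted cells. Should the shift appear, she should write "increased dye uptake, likely reflecting incomplete resealing."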